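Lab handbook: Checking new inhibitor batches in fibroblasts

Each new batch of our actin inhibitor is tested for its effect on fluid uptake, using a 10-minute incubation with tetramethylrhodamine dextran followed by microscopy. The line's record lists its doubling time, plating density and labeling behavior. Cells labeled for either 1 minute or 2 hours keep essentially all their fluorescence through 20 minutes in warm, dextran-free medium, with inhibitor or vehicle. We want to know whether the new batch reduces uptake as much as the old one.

Use the standard 10-minute incubation. Very brief pulses are needed when cells expel dextran during labeling, particularly if the drug slows that exit and so hides reduced entry. These fibroblasts retain both newly acquired and older dextran for longer than the assay lasts, with or without inhibitor. The amount present at the end therefore reflects the amount that entered.

1. Plate cells at the recorded density, with dishes for vehicle, old batch and new batch. Use the same passage throughout, because growth state can change uptake.
2. Pretreat for 20 minutes, matching the solvent concentration in every dish. This keeps solvent effects out of the comparison.
3. Add warm medium containing 1 mg/mL dextran and the same treatment for 10 minutes. Stagger the starts so that every dish receives 30 minutes of total treatment.
4. Wash thoroughly with ice-cold buffer to stop uptake and remove free dye. Fix all dishes alike, using a fixable dextran so that the label stays in place.
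5. Prepare one dish without dextran and another exposed to it only on ice. These show how much signal comes from autofluorescence and surface sticking.
6. Image fields chosen in transmitted light, using identical, nonsaturating settings. Choosing fields by fluorescence would favor bright cells.
7. Subtract the signal of the dish kept on ice, average the fluorescence per cell, and divide each inhibitor value by that day's vehicle value. This corrects for daily variation in staining and illumination.
8. Repeat on three separate days and compare the batches, reporting their difference with a confidence interval. Days are the replicates, because cells within a dish share their handling.

Read a lower signal as reduced entry. Accept the new batch if its effect matches the old one within the lab's usual tolerance. If it gives the same signal as vehicle while the old batch works, check its preparation and potency.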